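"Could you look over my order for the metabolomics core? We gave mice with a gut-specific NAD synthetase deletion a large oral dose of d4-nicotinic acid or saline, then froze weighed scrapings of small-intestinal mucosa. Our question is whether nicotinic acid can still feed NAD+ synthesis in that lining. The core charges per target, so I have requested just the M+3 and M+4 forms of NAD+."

Expand the order, because the NAD+ you are looking for may be M+0. BST1 can remove the tagged ring from nicotinic acid riboside (NAR) and substitute ordinary nicotinamide. That yields nicotinamide riboside (NR), which bypasses your deletion.

1. Request absolute NAD+ amounts per milligram for M+0 through M+4, along with NAR and NR isotopologues.
2. Compute dosed minus saline means for total and unlabeled NAD+, with confidence intervals.
3. Accept an increased total as pool expansion, even without deuterium.
4. Favor base exchange if the increase is unlabeled and both labeled NAR and unlabeled NR accumulate.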